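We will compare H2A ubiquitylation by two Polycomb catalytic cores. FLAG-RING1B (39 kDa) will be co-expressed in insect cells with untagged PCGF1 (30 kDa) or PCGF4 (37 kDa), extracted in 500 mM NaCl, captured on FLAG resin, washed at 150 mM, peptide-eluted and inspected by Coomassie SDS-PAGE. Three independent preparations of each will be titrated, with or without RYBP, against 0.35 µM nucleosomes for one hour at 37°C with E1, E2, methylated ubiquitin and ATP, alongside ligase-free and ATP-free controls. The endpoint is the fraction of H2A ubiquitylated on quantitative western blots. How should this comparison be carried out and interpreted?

Let's follow the proteins through the preparation. FLAG resin selects RING1B, so each untagged partner arrives only by binding it. Extraction in 500 mM NaCl releases chromatin-bound protein and should leave these stable RING heterodimers intact, while the 150 mM wash and peptide elution are gentle. We keep chelators out because the RING domains need zinc.

On the gel, PCGF1 should resolve, but PCGF4 and RING1B may merge. Could that band hide missing PCGF4? It could, but a substantial failure is unlikely, because these are natural partners that assemble readily when co-expressed. RING1B alone is also a weak nucleosomal ligase, so robust activity would itself argue for assembly. A PCGF4 blot and a better-resolving gel will settle it. The practical point is that treating a merged band as RING1B alone would overestimate its concentration about twofold, so we match preparations by quantitative FLAG or RING1B blot.

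Now we add the reaction ingredients. The eluate brings salt and FLAG peptide, which we equalise across dilutions, along with RYBP buffer. Methylated ubiquitin prevents chains, leaving discrete H2A bands to count. E1, E2 and ATP are shared, and the ligase-free and ATP-free lanes reveal background and pre-existing modification. None of these has an obvious reason to favour one core artificially. The remaining risk is saturation, since an hour with only 0.35 µM nucleosomes could let both cores reach completion at high doses and look identical. The titration handles this as long as it spans partial conversion.

We can therefore proceed as planned, using twofold dilutions matched on RING1B and measuring modified over total H2A within the blot's linear range. We compare the concentration giving half-maximal modification for each core, with and without RYBP. A consistent leftward shift means greater ligase activity under these conditions, and each core's shift with RYBP measures its stimulation. Claims about catalytic rates would need early time courses.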